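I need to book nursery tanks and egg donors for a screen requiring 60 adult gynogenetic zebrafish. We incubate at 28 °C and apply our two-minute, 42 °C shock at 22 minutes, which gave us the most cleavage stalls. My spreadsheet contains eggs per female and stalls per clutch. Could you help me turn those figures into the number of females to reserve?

Revisit your timing before booking, because stalls do not predict healthy fish. At 22 minutes you are heating early mitosis, a sensitive stage. Embryos cope best near 18 minutes, during the brief pause after pronuclear fusion and before prophase. Pilot starts at 16, 18, 20 and 22 minutes in split clutches and raise each group, since a gain in adults per egg is unproven. For each start, multiply the successive fractions stalling cleanly, looking normal, inflating swim bladders and reaching adulthood. Using the best product, reserve 60 ÷ (product × eggs per female) females, plus spares.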